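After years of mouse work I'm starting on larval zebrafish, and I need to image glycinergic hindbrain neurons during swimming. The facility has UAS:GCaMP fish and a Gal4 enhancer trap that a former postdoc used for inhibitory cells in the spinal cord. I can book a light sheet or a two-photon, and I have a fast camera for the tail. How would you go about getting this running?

First find out what that Gal4 labels in the hindbrain, because an enhancer trap chosen for spinal expression may miss your cells or include other types. Cross it to UAS:GCaMP, screen at 2 to 3 days, and run HCR in situs for slc6a5 (glyt2), gad1b and vglut2 at imaging age. Request a glyt2:Gal4 line now as well, since raising breeders takes about three months. I'd keep the trap only if it labels a glycinergic subset you want.

Start on the two-photon, as the light sheet's blue excitation can alter swimming. Use larvae at 5 to 7 days, ideally nacre, mounted in 2% low-melting-point agarose. Free the tail behind the swim bladder and allow a few hours' recovery. Image single planes at 920 nm and 5 to 10 Hz, starting around 10 mW.

Film the tail at about 300 frames per second under 850 nm light, with a filter to block the laser, and record both frame clocks together. Red gratings drifting forward beneath the fish at about 10 mm/s should evoke swimming. Get that working before booking microscope time.

Movement is the main nuisance, so run a few GFP larvae to see what swim artifacts look like. If motion defeats registration, paralyze with alpha-bungarotoxin and record fictive swimming from motor nerves. Move to the light sheet when you need the whole population simultaneously.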